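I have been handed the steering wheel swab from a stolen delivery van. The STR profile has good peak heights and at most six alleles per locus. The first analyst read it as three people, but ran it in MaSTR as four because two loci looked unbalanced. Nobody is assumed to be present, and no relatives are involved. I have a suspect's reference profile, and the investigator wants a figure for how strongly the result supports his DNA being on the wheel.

The question is whether he contributed at all, so I need the Overall LR, despite its "sub-sub-source" label. For N unrelated unknowns, it is (1/N) × Σᵢ Πₗ LR(i,l). I hold him in position i, multiply across loci l, and then average over positions.

The Simple LR is tempting because it is labelled "sub-source", but it does not track position, which probably lets him match different components at different loci. That makes the fourth contributor my main worry. If there were only three, I should expect even a non-contributor's Simple LR to exceed 1, while his Overall LR would stay below or near 1. Good peak heights will not protect me.

I will confirm both definitions in our version, then run three and four contributors twice each, expecting repeats to agree within about tenfold. The evidence on this inflation is limited, so I will also test simulated non-contributors against our known mixtures at the true count, one fewer and one more. My report will name the Overall LR and disclose any conclusion that changes with the count.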